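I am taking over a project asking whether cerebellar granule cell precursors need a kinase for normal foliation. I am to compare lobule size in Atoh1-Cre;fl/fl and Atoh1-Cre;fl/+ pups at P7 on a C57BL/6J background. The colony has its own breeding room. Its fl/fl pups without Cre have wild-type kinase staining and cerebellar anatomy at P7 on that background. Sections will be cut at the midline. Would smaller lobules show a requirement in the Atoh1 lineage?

A difference between these genotypes can come from Cre deleting the gene or from two floxed copies working badly by themselves. The latter happens with one mouse Lhx5 allele, which causes null-like forebrain defects despite making transcript. It would concern me if protein and anatomy were untested in Cre-negative homozygotes. Here both are normal in my tissue, at my age and on my background. I will run the comparison as planned and attribute smaller lobules in Cre;fl/fl pups to deletion in the Atoh1 lineage.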